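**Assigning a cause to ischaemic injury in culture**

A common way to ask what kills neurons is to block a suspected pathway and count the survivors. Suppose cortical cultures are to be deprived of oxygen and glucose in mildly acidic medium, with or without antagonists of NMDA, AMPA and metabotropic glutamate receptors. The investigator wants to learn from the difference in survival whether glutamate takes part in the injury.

Reading poor survival as proof that glutamate is uninvolved overlooks a target these antagonists leave available. Glutamate binds the proton-gated channel ASIC1a and increases its current under mild acidosis, as does the L-isomer in DL-AP5. Moreover, combined D-AP5, NBQX and LY341495 increase ASIC1a-dependent death in deprived mouse cortical cultures at pH 7.0. Deleting the channel largely prevents this added harm. Therefore use pure D-AP5, starting at 50 µM, match the finished media within 0.02 pH units, and run the treated and untreated conditions in both wild-type and Asic1a-knockout neurons.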